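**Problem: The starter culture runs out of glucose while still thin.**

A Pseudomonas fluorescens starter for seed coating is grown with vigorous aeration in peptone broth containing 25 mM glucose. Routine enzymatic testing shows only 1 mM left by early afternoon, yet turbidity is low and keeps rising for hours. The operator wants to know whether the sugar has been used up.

**Action:** Assay the same supernatants for gluconate and 2-ketogluconate. Cells can oxidize most of their glucose to these acids and consume them later. Both keep all six carbons, and the glucose test misses both. Check even if the genome lists no glucose dehydrogenase.

Add the three concentrations in mM, subtract the total from that of uninoculated broth, and multiply by six for mmol/L of carbon consumed. If the acids total 19 mM here, 80% of the sugar carbon remains. Declare exhaustion only when the combined pool is gone.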